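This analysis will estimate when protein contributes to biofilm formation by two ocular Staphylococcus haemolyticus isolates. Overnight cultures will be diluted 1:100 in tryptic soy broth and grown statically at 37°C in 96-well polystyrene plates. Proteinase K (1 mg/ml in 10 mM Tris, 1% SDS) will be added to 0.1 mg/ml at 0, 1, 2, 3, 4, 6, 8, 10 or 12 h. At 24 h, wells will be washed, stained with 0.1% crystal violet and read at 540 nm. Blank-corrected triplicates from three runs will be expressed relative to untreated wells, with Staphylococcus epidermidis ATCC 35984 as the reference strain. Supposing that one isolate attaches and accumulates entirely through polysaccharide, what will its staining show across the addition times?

A biofilm built entirely from polysaccharide should be largely indifferent to proteinase K, which would suggest staining near 100% at every addition time. However, your stock also contains 1% SDS. Diluting the enzyme from 1 to 0.1 mg/ml leaves 0.1% SDS in the well, where it remains until 24 h, and the untreated wells receive none.

That is about 3.5 mM detergent. Staphylococcal growth is typically inhibited at roughly 0.01–0.03%, so you are probably several times above the inhibitory concentration. Broth components may bind some SDS, but are unlikely to neutralise that much. It damages membranes and interferes with adhesion to polystyrene whatever the matrix is made of. The accompanying 1 mM Tris and 10% dilution of the broth are minor by comparison.

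The effect will also depend on timing. Early additions meet a sparse population with little matrix and should stop a biofilm from forming. Later additions meet established biomass, some of which will remain attached and take up crystal violet even if the cells are dead. ATCC 35984 will not correct for this, because its largely polysaccharide biofilm will suffer the same interference.

I therefore expect staining near the blank for additions during roughly the first 0–4 h, rising for additions around 6–12 h and possibly remaining below the untreated value even at 12 h. The exact transition depends on growth and how much biofilm SDS removes. This would look like an early requirement for protein in an isolate that has none.

Prepare the proteinase K without SDS, add matched buffer to control wells at each time, and check growth before washing. An SDS-only series would demonstrate the artefact, but subtracting it cannot recover a protease effect where nothing grew. With detergent-free enzyme, this isolate should stay near 100% throughout.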